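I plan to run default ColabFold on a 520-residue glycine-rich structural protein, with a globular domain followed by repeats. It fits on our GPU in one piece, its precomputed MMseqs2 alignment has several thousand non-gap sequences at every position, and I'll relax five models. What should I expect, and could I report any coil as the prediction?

Memory is a common concern, but your chain fits on the card. The plan does resemble cases where a predictor shows no structure because its search supplied next to nothing. MMseqs2 can leave low-complexity repeats uncovered, probably by suppressing biased matches, and the resulting coil then warrants a Jackhmmer rerun.

That problem requires a shallow stretch of alignment, and yours is deep throughout, so a second search should offer little.

Go ahead with the defaults. Expect the globular domain to fold, while the repeats may or may not, since some really are disordered. If they come out as coil, report that as the prediction, along with each domain's depth and pLDDT.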